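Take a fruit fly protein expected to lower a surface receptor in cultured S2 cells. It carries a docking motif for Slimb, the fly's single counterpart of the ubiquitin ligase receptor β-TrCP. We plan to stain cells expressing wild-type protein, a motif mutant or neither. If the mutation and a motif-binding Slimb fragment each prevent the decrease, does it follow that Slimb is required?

Let W and M be wild-type and mutant staining, each divided by matching no-protein staining. Then D = M − W measures motif-dependent removal. Mutating or covering the motif eliminates that removal whichever partner acts there, so Slimb itself must be removed.

Knockdown may not suffice in flies: HIV-1 Vpu's tetherin antagonism survives β-TrCP siRNA in human 293T cells, yet approaches mutant level in 293FT double knockouts. Laboratories' results conflict, so measure D yourself in parental, Slimb-knockout and add-back cells. Infer dependence if D falls to about zero and returns with add-back.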